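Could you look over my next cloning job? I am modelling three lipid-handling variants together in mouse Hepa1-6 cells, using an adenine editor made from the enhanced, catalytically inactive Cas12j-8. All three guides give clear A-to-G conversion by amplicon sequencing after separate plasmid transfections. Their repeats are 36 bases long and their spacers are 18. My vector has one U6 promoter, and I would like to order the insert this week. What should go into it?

Order just the repeats and spacers, with no tRNAs or ribozymes. You might expect to need those, since Cas12j cannot cut up its array in vitro once RuvC is inactivated. In HEK293T cells, however, this kind of editor does roughly as well with three directly joined guides as with individual ones, and it still works without an HDV ribozyme at the end. Support for that is limited and does not extend to your mouse line, so build in a check.

1. Stay with the enhanced protein. Wild-type Cas12j-8 editors are weak even with one guide.

2. Downstream of U6, put your three validated spacers, each preceded by your usual repeat, and finish with the terminator.

3. Allow 3 × (36 + 18) bases, plus about seven for initiation and termination. That comes to 169, plus cloning ends. A pair of tRNAs would make it about 80% longer.

4. Transfect replicate wells with the array, each guide separately, and a pool of the three single-guide plasmids. Give every well the same amount of editor and the same total guide DNA.

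5. Sequence all three loci. At each intended adenine, divide editing from the array by editing from each control. You are hoping for ratios near one.

6. If array and pool agree within replicate scatter, use the array. If both fall below the separate guides, look at guide dose or competition for the editor, since the pool has no array to process.

7. If only the array is low, change the spacer order, or add a final repeat or a 3′ ribozyme. Try internal tRNAs after that. I cannot promise that any of these will help.

When you write this up, avoid claiming that the dead enzyme processes RNA. How these guides become usable in cells is still unknown.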